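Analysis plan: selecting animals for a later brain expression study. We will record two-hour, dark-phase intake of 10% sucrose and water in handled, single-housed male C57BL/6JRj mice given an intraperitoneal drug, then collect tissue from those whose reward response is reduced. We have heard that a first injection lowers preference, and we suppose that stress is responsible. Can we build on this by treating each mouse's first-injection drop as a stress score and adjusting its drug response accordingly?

We will not use that adjustment. An unfamiliar injection does lower preference by increasing water consumption, but stress is only the probable explanation, so the drop is not an established stress measure. Instead, mice will receive vehicle before daily sessions until their post-injection water intake regains the uninjected range, a serviceable schedule not shown to be optimal. The last vehicle sessions will supply the baseline. Each fluid will be analyzed separately against concurrent vehicle controls, and no mouse will be selected as reward-impaired on increased water drinking alone.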